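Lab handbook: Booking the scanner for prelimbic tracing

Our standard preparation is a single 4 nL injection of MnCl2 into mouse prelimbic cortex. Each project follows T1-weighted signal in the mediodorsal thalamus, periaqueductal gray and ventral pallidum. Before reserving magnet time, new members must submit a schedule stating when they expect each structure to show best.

1. Divide each path length by 5 mm/h. Arrival takes about two hours or less, so distance cannot rank later brightness.
2. Provisionally list the thalamus and periaqueductal gray as early, because direct targets tend to fade as the deposit runs out.
3. List the pallidum as still rising, because a heavily loaded accumbens may keep feeding it.
4. Book baseline, 30 min, 6 h and 24 h scans, because next-day imaging alone can understate early targets.
5. Compare both delays relative to 30 min and confirm source fading, because these expectations need checking at each site.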